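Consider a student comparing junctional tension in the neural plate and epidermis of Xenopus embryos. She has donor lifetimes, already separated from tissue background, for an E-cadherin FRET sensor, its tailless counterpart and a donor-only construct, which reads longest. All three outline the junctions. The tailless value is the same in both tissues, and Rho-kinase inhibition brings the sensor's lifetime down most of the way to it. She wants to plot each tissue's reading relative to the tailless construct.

Use the tailless construct as the baseline and make the plot as intended. For each embryo and tissue, calculate Δτ = mean τ(sensor) − mean τ(tailless). A larger positive difference indicates more tension on E-cadherin, because extending the sensor reduces FRET and lengthens the donor's lifetime. Compare the tissues with a paired analysis, counting each embryo once, and include the uncertainty of the tailless mean in the plotted intervals.

Such a subtraction misleads when a truncated protein does not behave like the unloaded sensor. It may sit in the wrong compartment, vary between regions or read longer than the sensor, as some nuclear envelope controls can in mouse embryos. Here, relaxing the tissue lowers the sensor towards a stable, properly placed control, which is just how a usable baseline behaves. The small remaining gap is plausibly due to incomplete inhibition and needs no correction.

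The student should label the axis as a lifetime difference and describe the result as relative tension, since subtraction alone supplies no calibration in piconewtons.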